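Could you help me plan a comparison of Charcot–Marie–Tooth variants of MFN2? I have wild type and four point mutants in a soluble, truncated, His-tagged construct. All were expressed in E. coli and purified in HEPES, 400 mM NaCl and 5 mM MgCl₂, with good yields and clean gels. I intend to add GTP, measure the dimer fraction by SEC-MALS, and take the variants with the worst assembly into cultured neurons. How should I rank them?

Rank them by the increase in dimer caused by GTP, but remake the proteins first. In your buffers, MFN2 keeps nucleotide from E. coli and is largely dimeric before you add anything. Your ranking could mostly reflect what each variant carried through purification.

Prepare all five at 4 °C and pH 7.5. Leave magnesium out and raise NaCl to 1 M for lysis, Ni-NTA washing and elution. Dialyze overnight against magnesium-free buffer with 800 mM NaCl. Make both changes, since their separate effects are unknown. Magnesium and potassium first appear at gel filtration, in 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

For each variant, confirm an untreated mass near 50 kDa. Also check a denatured sample for nucleotide by ion-pair reversed-phase HPLC at 254 nm, because a monomer can still hold GDP.

Then incubate 50 µM protein with 500 µM GTP for two hours at room temperature, alongside GDP and untreated controls. Choose the variants whose gain in dimer falls furthest below that of wild type.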